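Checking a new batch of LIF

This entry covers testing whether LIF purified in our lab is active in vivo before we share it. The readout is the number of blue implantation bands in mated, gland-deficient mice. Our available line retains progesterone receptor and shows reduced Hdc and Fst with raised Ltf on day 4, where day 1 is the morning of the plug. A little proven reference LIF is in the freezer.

1. Establish when the test animals become receptive. Their weak progesterone response may delay priming, so routine day 4 dosing could condemn a good batch. Compare Ihh, Hdc, Fst and Ltf on days 4 and 5 with day 4 wild types. Delayed rescue is documented in only one line, so check ours.

2. Dose when the markers normalize, because LIF needs a primed uterus. If that is day 5, inject 50 µg intraperitoneally at 09:00. If they never normalize, obtain glandless mice with normal progesterone responses and dose those on day 4.

3. Run reference LIF and vehicle in parallel. The reference shows that the uterus can respond, and vehicle reveals unaided implantation. Failure of both batches leaves the new one unjudged.

4. Count bands the following day and stain for COX2, which confirms attachment.

5. Do not reject protein for poor decidualization, since incomplete priming can cause that. To check, hold both genotypes in diapause by day 4 morning ovariectomy and daily progesterone, reactivate with estradiol plus LIF on day 9, and compare decidual markers on days 11 and 13.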